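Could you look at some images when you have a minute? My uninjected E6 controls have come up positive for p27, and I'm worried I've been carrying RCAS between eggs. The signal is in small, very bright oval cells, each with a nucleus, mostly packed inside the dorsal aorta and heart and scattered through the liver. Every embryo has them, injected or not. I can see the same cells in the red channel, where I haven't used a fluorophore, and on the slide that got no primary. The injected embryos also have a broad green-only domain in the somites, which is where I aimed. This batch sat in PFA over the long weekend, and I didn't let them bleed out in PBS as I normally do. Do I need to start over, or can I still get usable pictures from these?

You don't need to start over. From your description, those are almost certainly autofluorescent red blood cells, which are oval and nucleated in the chick. They appear without primary and in a channel with no fluorophore, so they aren't evidence of RCAS carryover. Skipping the bleed left more of them behind, and the long fixation made them brighter. The green-only domain in the injected somites is what real infection should look like. Just confirm that it is absent from a neighbouring no-primary section.

For usable pictures, I'd try these in order:

1. Image the existing slides in both green and red, with identical settings for injected and control embryos. Adjust the red so that blood looks yellow in the merge, leaving p27 green. Set the green exposure on the somites, and explain the yellow cells in the legend. This may be all you need.

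2. If blood obscures the domain, stain spare sections with a far-red secondary such as Alexa 647, since autofluorescence is usually much weaker there.

3. If you need to stay in green, treat stained sections with filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, rinse well in PBS and use an aqueous mountant. Try one slide first, because it can dim real signal and add red or far-red background.

4. Should fluorescence still look messy, use HRP and DAB. Red cells have peroxidase activity too, so quench first with 0.3% hydrogen peroxide in methanol for 30 minutes.

If you quantify, use the red channel to mask out blood cells before measuring. Any embryos still in PFA should go into PBS now. For the next batch, go back to bleeding them out, and fix for a few hours or at most overnight at 4°C. When a weekend gets in the way, they will keep happily in cold PBS after fixation.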